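A dim brainstem on an MRI scan, a day after manganese is injected into mouse cortex, might suggest that little tracer arrived. Yet such targets can brighten within hours and then fade, probably because removal overtakes a dwindling supply.

Equal overnight levels of the activation marker CD69 are similarly deceptive. Two T cell receptors can differ markedly at four hours, before the weaker catches up as the marker levels off. Each late observation misses something temporary.

**Worked case**

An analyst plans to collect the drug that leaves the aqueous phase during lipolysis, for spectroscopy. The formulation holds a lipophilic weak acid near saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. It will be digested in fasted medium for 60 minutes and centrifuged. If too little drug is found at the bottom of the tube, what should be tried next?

The harvest comes long after the trigger, and material that forms early can disperse again meanwhile. Separated drug, like the tracer, may have come and gone. A poor yield could wrongly suggest that little ever separates.

The next attempt should be earlier. In these formulations, aqueous drug can be highest during dispersion and lowest in the opening minutes of digestion, when a dense oil and precipitate hold much of it before partly giving it back. Take a reference just before enzyme and harvest about 5 minutes afterwards. Stop the lipase immediately, centrifuge, and collect both the pellet and the oil directly above it.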